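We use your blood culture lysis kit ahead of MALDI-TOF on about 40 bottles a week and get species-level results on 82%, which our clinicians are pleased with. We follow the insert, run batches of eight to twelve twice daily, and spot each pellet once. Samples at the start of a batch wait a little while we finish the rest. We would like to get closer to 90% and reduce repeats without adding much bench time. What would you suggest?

I would start by spotting every pellet twice, once thinly and once a little heavier, and overlaying both with 1 µL of 70% formic acid before the matrix if you don't already. Many near misses come from too much or too little material on the spot, and a second spot takes seconds. Your 82% is respectable for direct identification, and 90% means rescuing only about three more bottles a week.

Next, keep the waiting out of the lysis step, since prolonged detergent contact can cost you fragile organisms such as pneumococci. Label tubes and lay out reagents first, then add lysis buffer to only four to six samples at a time and spin promptly. A short wait as untreated broth or a dried spot matters little. Remove all the supernatant after washing, using a quick second spin and a fine tip, and give visibly red pellets one extra wash.

Keep the leftover pellet until the result is back. If both spots fail, reacquire them first, then do an ethanol, formic acid and acetonitrile tube extraction on that pellet. Yeasts are best sent straight to tube extraction on the strength of the Gram film. For tiny pellets or continued failures, read a four to six hour subculture from a prewarmed plate, allowing longer for yeasts and anaerobes.

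To see which change matters most, sort your last two or three months of failures by organism and, if recorded, batch position. Failures early in the batch point to waiting, while a Gram-positive excess points to extraction or low biomass. If many are correct identifications just below the cutoff, use your system's blood culture mode if it has one, or validate a lower threshold against colony results, such as 1.8 on a Bruker with agreeing top matches.

Judge the changes over about 200 bottles, because weekly figures will swing by chance. Count mixed cultures separately, as they will seldom identify fully however good the preparation.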